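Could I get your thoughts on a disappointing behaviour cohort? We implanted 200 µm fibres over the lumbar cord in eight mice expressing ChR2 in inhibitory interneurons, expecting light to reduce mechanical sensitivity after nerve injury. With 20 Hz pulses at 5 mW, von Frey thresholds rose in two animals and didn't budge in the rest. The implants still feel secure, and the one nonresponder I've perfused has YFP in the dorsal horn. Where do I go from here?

My first suspect is inadequate light reaching the right dorsal horn. Blue light scatters strongly in myelin and scar, and a secure implant can still be misplaced. YFP in one nonresponder makes outright expression failure less likely, but doesn't show activation.

Before perfusing more, check patch cord output and confirm that each mouse is hypersensitive. If expression is tamoxifen-induced, allow about three weeks for ChR2 to build up. Then retest blind at 5, 10 and 15 mW with 5 to 10 ms pulses, testing during illumination and interleaving light-off trials. Include opsin-negative controls for heating. Rescue at higher power points to delivery, while an effect that fades within a train suggests trying shorter bouts or 5 to 10 Hz.

Next, compare responders with nonresponders anatomically. Stimulate about 90 minutes before perfusion, stain for Fos in YFP cells, and examine tip position, scarring and recovered fibre output. You want the injured side of L3 to L5, beneath roughly vertebrae T13 to L1.

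Poor placement or little activation would send me to a more lateral implant, then a 400 µm fibre or spinal LED for broader coverage. If placement is good, record light-evoked spiking ex vivo from 0.1 to 20 Hz and choose a rate your cells follow, since reliability at 20 Hz isn't guaranteed. Good activation without relief suggests weakened inhibition after injury or the wrong interneuron population, and chemogenetic activation would test the idea independently of optics. Two responders could still be noise, so check that they repeat before building another cohort.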